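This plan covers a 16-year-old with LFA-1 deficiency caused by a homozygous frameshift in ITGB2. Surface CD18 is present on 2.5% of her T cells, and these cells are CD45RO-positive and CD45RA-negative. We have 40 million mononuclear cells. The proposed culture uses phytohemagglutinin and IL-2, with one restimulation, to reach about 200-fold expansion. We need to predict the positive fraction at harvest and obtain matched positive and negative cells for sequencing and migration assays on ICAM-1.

The positive cells are confined to the memory compartment. In LFA-1 deficiency, such revertants can persist in blood yet fail to divide with phytohemagglutinin or CD3/CD28, while deficient T cells grow normally. We therefore predict a harvest with virtually no positive cells.

The final fraction is fR / (fR + (1 − f)D), where f is the starting fraction among T cells, and R and D are the net fold expansions of revertant and deficient cells. Setting f = 0.025, R = 1 and D = 200 gives about 0.013%. Any revertant death would lower this further.

The work will proceed in this order.

1. We will record the positive fraction before stimulation in naive and memory gates, using CD4, CD8 and γδ markers to identify the lineage.
2. We will sort CD18-positive and CD18-negative cells from uncultured material and sequence ITGB2 directly. Both a return to the normal sequence and a second change that restores the reading frame will be sought.
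3. We will keep uncultured cells for migration imaging, which needs few cells. This allocation and the sequencing take priority over culture, since even purified revertants cannot be counted on to multiply.
4. The growth failure is known from few patients, so we will check it in hers. A small division-dye assay will gate positive and negative cells separately, compare matching memory subsets, and include a healthy donor. Absolute counts will supply R and D. We will attempt a revertant line only if the positive cells grow.
5. We will restain the bulk line at harvest, acquiring enough events to separate rare positives from background. If negative, it will serve as deficient material without altering the finding of mosaicism in blood.
6. For assays that need many positive cells, we will correct the mutation in part of the deficient line and use the uncorrected part as its matched control.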